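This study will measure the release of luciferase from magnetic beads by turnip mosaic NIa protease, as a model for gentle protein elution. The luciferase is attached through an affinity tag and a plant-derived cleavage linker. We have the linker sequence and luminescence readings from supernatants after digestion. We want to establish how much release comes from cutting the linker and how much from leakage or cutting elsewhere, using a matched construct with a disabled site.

The comparison depends on the disabled linker staying whole. A simple glutamine-to-alanine change may fail in this respect, and we would then blame leakage or distant sites for light released by cleavage within the linker.

First, we will assess the proposed control on paper. Calling the residue before the cut P1 and the one after it P1′, we will enter alanine at P1 and examine P8 through P3′. The four alternative cuts lying within two residues will each be numbered afresh. Any with valine at P4 and alanine, serine, glycine or threonine at P1′ will be considered plausible, regardless of P1. A basic P2 or an asparagine at P6 will raise concern further.

Second, we will choose the construct. The critical case is valine at the original P5, which pairs with the introduced alanine to fit a cut one residue upstream. In that case, we will substitute alanine at both P2 and P1 and repeat the assessment. Without a plausible alternative cut, we will favor the single change.

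Third, beads bearing the unmodified, singly changed and doubly changed linkers will receive active or inactive enzyme in parallel. For each construct, protease-dependent release will be the active supernatant signal minus the inactive supernatant signal, divided by the total signal loaded.

Fourth, we will blot beads and supernatants for both the affinity tag and luciferase. A control will qualify by lacking linker cleavage products, since plenty of intact protein can remain during partial digestion. Any persistent product will go to mass spectrometry, because neither light output nor gel mobility can distinguish neighboring cuts.

These checks are necessary because the upstream mechanism is inferred, and the two-residue remedy is known from just one protein in plants. Switching to plum pox protease would require fresh validation, and tobacco etch protease would also need different scanning rules.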